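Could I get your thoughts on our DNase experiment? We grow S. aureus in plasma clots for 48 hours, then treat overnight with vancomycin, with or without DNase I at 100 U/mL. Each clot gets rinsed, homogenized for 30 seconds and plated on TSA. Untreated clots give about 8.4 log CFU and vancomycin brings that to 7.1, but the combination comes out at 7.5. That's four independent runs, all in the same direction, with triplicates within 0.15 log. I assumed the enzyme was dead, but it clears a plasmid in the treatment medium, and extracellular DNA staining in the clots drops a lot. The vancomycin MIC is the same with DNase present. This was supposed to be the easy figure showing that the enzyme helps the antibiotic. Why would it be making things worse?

My best bet is that DNase is improving recovery. S. aureus forms tight aggregates in clots, and each clump surviving homogenization gives one colony. Your 0.4 log increase needs only 2.5-fold better dispersal, which could even hide extra killing, so these counts cannot yet show harm or benefit.

To check, wash and split a vancomycin-only homogenate and give half DNase and half buffer for 30 minutes, then plate and inspect both microscopically. A similar jump with fewer clumps points to dispersal. Next time, include a DNase-only arm, where counts above untreated also suggest dispersal, and digest every clot with plasmin or trypsin, followed by DNase and bath sonication. Check that this leaves all arms equally dispersed without killing planktonic cells. Count the washed cells from the medium and rinses too.

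If the gap survives full dispersal, digested DNA may be feeding the bacteria, or a stock additive may be responsible. Compare with heat-inactivated enzyme and vehicle controls.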